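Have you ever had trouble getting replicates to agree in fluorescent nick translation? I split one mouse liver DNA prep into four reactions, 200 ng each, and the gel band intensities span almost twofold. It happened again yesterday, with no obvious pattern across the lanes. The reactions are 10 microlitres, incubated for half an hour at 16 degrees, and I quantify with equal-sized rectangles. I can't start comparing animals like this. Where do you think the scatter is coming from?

My best bet is that the reactions are getting different amounts of DNA. High molecular weight liver DNA is viscous and often unevenly dissolved, so small aliquots can easily differ twofold. I would work through the causes in this order:

1. Make the DNA uniform. Dilute it to about 40 ng/µl in low-EDTA TE, leave it overnight at 4 degrees, and pipette 5 µl with wide-bore tips. Avoid vortexing, which adds breaks.
2. Eliminate tiny additions. Enzyme in glycerol pipettes poorly below 1 µl and sinks, so add 5 µl of a complete 2x master mix and mix gently but thoroughly. Assemble on ice and stop with EDTA at matched times.
3. Check the loading. Stringy DNA can follow the tip out or stick in the well, so load slowly and make sure your rectangles cover all the genomic signal.

The quickest test is to stain the gel for total DNA after scanning, using yesterday's if you have it. If the stain varies along with the label, the problem is input or loading, and dividing label by stain should tighten the numbers. If the stain is even, suspect the reactions.

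Next time, also pool four extra finished reactions and split them across four lanes. Any scatter there comes from loading or imaging. If only the separate reactions disagree, scale up to 25 µl, aiming for a CV under about 15% before comparing animals.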